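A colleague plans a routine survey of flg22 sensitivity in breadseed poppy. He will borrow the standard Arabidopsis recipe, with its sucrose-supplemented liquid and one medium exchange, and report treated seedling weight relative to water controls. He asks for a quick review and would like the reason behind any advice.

These weights come from days of growth in a well, so they reflect culture conditions as well as peptide perception. Under his recipe, Arabidopsis responds but most responsive poppies appear unaffected. Without sucrose or an exchange, the same poppies reliably finish about a quarter below their controls.

That difference is the reason for changing the plan, although its cause is unsettled. Sugar might mask the response, while exchanging medium might weaken it or add scatter. Because either could matter, he should treat in sucrose-free medium and leave it in place throughout.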